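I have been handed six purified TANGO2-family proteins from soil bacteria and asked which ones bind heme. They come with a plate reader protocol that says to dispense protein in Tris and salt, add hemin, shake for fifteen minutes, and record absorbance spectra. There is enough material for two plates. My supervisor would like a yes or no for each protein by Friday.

Fifteen minutes with ferric hemin and no reductant stands out to me. In this family, the 412 nm Soret band may need upwards of four hours, so I could discard real binders. Dithiothreitol can hasten and strengthen it, though that is established for few members.

I'll pair wells with and without 5 mM fresh dithiothreitol, using 10 µM each of protein and hemin. The sealed plate stays dark between hourly reads for six hours. I'll subtract equally aged, blank-corrected wells of each component alone in each buffer. Verdicts and titrations must wait for those curves.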